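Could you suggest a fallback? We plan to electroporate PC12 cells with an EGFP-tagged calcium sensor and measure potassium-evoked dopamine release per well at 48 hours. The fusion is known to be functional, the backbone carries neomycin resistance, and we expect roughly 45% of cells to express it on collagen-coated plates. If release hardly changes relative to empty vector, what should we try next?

The usual suspect would be interference from the tag, but your fusion is known to work.

I would look at the gap between the cells you alter and the cells you sample. Those that an intervention hasn't reached carry on as before and conceal what it does. Fly researchers meet this when they kill neurons genetically: removal takes days, and the lingering material possibly keeps signalling to neighbours, making its loss seem unimportant.

Over half your cells will release dopamine with no added sensor. If they secrete like the rest at baseline, you will see less than half the true effect, and might abandon the protein wrongly.

I would try brief selection. In electroporated RBL-2H3 mast cells, 0.6 mg/ml G418 between 24 and 48 hours can lift expressers from about half to nearly 90%, much sooner than experience with stable lines suggests. That speed is unexplained, so I can only suspect that it will help in PC12.

After a day's recovery, test several doses around 0.6 mg/ml for 24 hours, alongside an untreated dish. Count survivors and measure the green fraction of live cells by flow cytometry. A useful dose should raise that fraction while preserving evoked release and low basal release. If you find one, apply it to both sensor and resistant empty-vector cultures, wash, and compare equal viable numbers.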